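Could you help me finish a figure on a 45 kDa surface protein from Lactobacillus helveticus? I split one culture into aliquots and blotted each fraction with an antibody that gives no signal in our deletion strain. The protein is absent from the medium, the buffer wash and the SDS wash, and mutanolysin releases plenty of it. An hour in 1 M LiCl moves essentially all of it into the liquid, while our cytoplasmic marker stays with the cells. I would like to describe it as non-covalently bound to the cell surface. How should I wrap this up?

Your description is reasonable, and you can finish with the strains you have. Fractionation becomes ambiguous when a protein resists every wash and appears only after wall digestion, because covalent attachment, tight binding and trapping all look alike in that case. Your protein comes off in LiCl. That treatment does not cut peptidoglycan or the bond that sortase makes, so the released protein was not covalently bound to the wall. The retained cytoplasmic marker also argues against release from broken cells.

I would prepare the final figure as follows.

1. Repeat the experiment with independent cultures harvested at the same growth stage, keeping the medium from each.
2. Treat separate aliquots with buffer, 1 M LiCl at 42 °C for one hour, and 0.5% SDS at 25 °C for 90 minutes. Digest a fourth with mutanolysin in 0.5 M sucrose containing protease inhibitors.
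3. Keep the cells left after the LiCl wash and run their digest too, so that readers can see how complete the extraction was.
4. Desalt the LiCl extract before electrophoresis, since concentrated salt distorts lanes.
5. Load the same cell equivalents throughout, using optical density multiplied by culture volume and allowing for any concentration steps.
6. Show the cytoplasmic marker beneath the target blot, and include your deletion strain as the specificity lane.

The empty SDS lane does not conflict with your conclusion. Salt and detergent disrupt different interactions, and release by either is enough. The mutanolysin band is also expected, because digesting the wall frees proteins that were bound to it non-covalently.

For the legend, you can write, "The protein was extracted from intact cells by 1 M LiCl, indicating non-covalent association with the cell surface." That statement needs neither a sortase mutant nor mass spectrometry.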